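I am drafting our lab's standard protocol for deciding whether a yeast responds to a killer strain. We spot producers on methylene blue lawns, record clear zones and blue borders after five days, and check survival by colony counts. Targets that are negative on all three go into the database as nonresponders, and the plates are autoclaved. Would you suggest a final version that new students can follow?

Change the rule for negatives first. Some responding cells elongate without dying or being inhibited, so your three checks can miss them together. The visible sign may be a white, raised halo that emerges after you would have discarded the plate.

1. Pair every producer with a toxin-free control, preferably its cured derivative, verified for loss of satellite RNA and killing.

2. Retain plates beyond day five and log rings separately. Let a known halo-forming pair determine when to stop. Lacking one, check every other day through day fourteen, treating that schedule as provisional.

3. Collect lawn beside both spots and far from either, even where nothing is visible. Count cells microscopically using a fixed definition of elongation, and calculate the elongated-to-normal ratio for roughly ten independent replicates.

4. Store inhibition, death and morphology in separate fields. A negative requires all three to be unchanged at the late reading, with working controls.

Credit the toxin only when the control lacks the change, because nutrition and temperature also alter shape. How widespread these responses are is unknown, so relabel older negatives "no killing detected; morphology not assessed."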